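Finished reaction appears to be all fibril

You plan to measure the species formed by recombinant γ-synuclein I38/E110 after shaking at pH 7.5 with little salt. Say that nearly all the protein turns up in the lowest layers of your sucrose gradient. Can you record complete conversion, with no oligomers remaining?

No. Oligomers of this variant share the 50% sucrose layer with fibrils, and around one third of the protein is not pelletable.

Take another aliquot and centrifuge it without sucrose at 100,000g for half an hour. Quantify the pelleted share against the starting total. Immediately fractionate the supernatant on 10–50% sucrose for four hours at 113,000g to resolve monomer from oligomers. Screen its deepest layer by electron microscopy, as short fibril fragments might be present. Replace the original fibril figure with the pelleted share, recorded as fibrils plus other large aggregates.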